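A hasty reader of PCR melting curves can score someone with two alleles as having only one. An unnoticed variant under a primer probably slows the copying of one chromosome, leaving its partner to dominate the curve.

Single-cell sequencing can likewise understate CRISPR editing. Long deletions go undercounted even with both primer sites intact, possibly because their shortened products yield too few reads to pass filters. Both assays make a poorly recovered sequence look absent.

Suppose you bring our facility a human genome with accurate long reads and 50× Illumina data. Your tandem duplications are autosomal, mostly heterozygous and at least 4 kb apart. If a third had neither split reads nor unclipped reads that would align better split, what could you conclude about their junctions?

Very little yet, because you would be inferring absence through a process that may recover some sequences badly. The junction corresponds to the weak allele or shortened product, and Illumina sequencing to the assay, although the mechanisms may differ. Blaming identical repeat copies would overcount junctions that match the reference.

In such data, about three quarters of unsupported duplications have distinguishable junctions that very few correct reads cross, probably through poor sequencing. Before assigning a cause, assemble an accurate duplicated allele from long reads, with 2 kb flanks. Calculate the fraction of read-length breakpoint windows that align better once the duplication is added to the reference. Below 0.3, the junction is uninformative. Also count error-free Illumina reads crossing it. Fewer than five, with a fraction of at least 0.5, suggests poor sequencing.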